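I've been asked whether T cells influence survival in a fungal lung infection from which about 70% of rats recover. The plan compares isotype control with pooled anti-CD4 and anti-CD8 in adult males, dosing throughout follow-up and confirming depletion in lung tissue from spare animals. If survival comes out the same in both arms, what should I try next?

Most people would ask whether the antibodies really emptied the lung, but the spare animals will answer that.

What bothers me is that two interacting components disappear in one stroke. If one normally holds the other in check, deleting both removes the hazard along with its restraint, and the system looks indifferent to each.

Fly enhancers can do this. Mutating one set of binding sites extinguishes a stripe of expression, and mutating a second set as well brings it back, because the first set was blocking a repressor that acts through the second.

My pooled arm is that double mutant, with neither single beside it. I could write off T cells even though losing one subset is dangerous. In virus-infected, interferon-unresponsive mice, survival can indeed be better with both subsets gone than with either gone. The reason is unknown and other models disagree, so for rats with a fungus it's only a suspicion to test.

I'll try single depletions next or, better, add them now: isotype, anti-CD4, anti-CD8 and both, run concurrently. Roughly 25 per arm should reveal a fall to 20% survival, testing each against control at 0.05/3. I'll also compare the singles with the pooled arm, with correction. Before dropping T cells, I'll want daily weights through recovery and a late lung fungal burden from all four arms.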